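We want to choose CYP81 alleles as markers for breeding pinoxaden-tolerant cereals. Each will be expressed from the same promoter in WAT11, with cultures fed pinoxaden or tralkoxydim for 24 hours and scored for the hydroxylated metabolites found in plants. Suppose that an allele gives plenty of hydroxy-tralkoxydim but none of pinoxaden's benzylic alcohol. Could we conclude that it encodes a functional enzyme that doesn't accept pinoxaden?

**Best answer:** That comparison assumes that both products survive until you collect them. A positive control on one substrate says nothing about the fate of another's product, which may be consumed as quickly as it appears.

Hydroxy-tralkoxydim remains detectable after a day in yeast. Pinoxaden's alcohol can be carried on to the carboxylic acid, probably by the P450 or host dehydrogenases, and yeast reductases won't reliably hold it back. A useful allele could give exactly your pattern and be dropped from the breeding programme.

So you could conclude only that the enzyme is functional. For pinoxaden, score the acid as your leading product, at m/z 347.160 in the medium. Its peak may be hundreds of times smaller than that of hydroxy-tralkoxydim, so compare it carefully with empty-vector cultures and check its fragments.

If the acid is missing too, assay microsomes. Some CYP81s hydroxylate nicosulfuron in microsomes yet show nothing in cultures that readily oxidize an easier herbicide. Record an allele as inactive toward pinoxaden only when both assays are negative.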